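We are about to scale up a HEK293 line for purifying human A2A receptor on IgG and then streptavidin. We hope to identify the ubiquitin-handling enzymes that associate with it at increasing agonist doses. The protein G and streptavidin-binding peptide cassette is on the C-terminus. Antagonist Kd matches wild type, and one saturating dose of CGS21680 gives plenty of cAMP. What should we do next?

Move the cassette to the N-terminus before scaling up. Long as the A2A tail is, this cassette there makes agonist roughly twenty times less potent. Both your checks can miss that, because antagonist binding needs no G protein and saturation hides a shifted curve. Build protein G domains, TEV site, streptavidin-binding peptide and then receptor, which preserves cAMP signalling despite the absent signal peptide. Compare full CGS21680 curves from about three clones against untagged lines of similar Bmax. Expand a line once its tagged-to-untagged EC50 ratio is near one and its maximum matches.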